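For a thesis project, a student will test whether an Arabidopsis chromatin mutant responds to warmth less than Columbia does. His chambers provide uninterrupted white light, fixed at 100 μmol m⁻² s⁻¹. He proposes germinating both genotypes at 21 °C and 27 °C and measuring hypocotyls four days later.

He should grow everything at 21 °C for four days, then move half the plates to 27 °C for four more.

1. Why change the plan? Bright continuous light nearly erases the response to warming from germination, largely through CRY1, leaving little for a mutant to lose.

2. What does the cool start achieve? Warm Columbia seedlings reach nearly four times control length, instead of about 1.2 times.

3. How should he proceed? Mutant behavior can change between schedules, so he should pilot Columbia with the cool start, compare genotypes that way, and limit his conclusion to that setup.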